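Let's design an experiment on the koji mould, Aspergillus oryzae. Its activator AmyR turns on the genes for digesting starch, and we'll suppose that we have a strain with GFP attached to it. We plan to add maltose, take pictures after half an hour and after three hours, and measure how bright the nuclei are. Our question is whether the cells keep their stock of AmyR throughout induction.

You may be tempted to say that if the nuclei stay green, AmyR is still there. But the microscope sees the tag, and the tag can glow without its partner.

Here is why I take that seriously. When Trichoderma reesei germlings are induced with sophorose, the full-length GFP–XYR1 band in non-denaturing extracts weakens between one and three hours, and bands the size of GFP get stronger. Meanwhile, the nuclei are reported to be brilliant. Yet tagged CRE1, in the same fungus on glucose, remains mostly whole. So we can't guess what AmyR will do. We have to look.

First, photograph each culture, then harvest and snap-freeze it, so that picture and protein come from the same moment. Do that at both times.

Second, split each sample. Give half your everyday extraction, and put half straight into hot SDS or TCA. This is the step I most want you to remember. Proteins can be cut after you break the cells open, even with inhibitors present, and you could mistake that for something the living mould did.

Third, run the halves side by side, with 20 micrograms of total protein per lane, on a gel that separates the fusion from 27-kilodalton GFP. Probe with anti-GFP. Add an untagged strain for background, a stable fusion for general degradation, and 0.35 micrograms of total protein from a strain making plain GFP off a strong constitutive promoter. Can that stable fusion replace the split? No, because a sturdy protein may survive handling that breaks a delicate one.

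Now read the denatured lanes. If they're mostly full length at both times, we use our pictures as a proxy for nuclear AmyR, and we change extraction methods if the everyday one made fragments. If they're still rich in fragments, we call the pictures GFP signal and answer our question about the whole cell's stock from the full-length band in those lanes.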